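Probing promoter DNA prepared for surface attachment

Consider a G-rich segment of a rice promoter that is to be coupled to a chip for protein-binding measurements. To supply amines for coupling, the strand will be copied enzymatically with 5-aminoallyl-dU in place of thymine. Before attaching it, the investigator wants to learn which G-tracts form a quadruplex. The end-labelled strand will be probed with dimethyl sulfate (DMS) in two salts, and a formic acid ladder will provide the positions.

With unmodified DNA, a formic acid ladder shows A and G, a DMS lane shows mainly G, and thymine leaves a gap in each. Enzymatically made aptamer DNA containing 5-aminoallyl-dU departs from this pattern because it is cleaved at modified residues in both reactions. Such bands carry the usual signature of guanine. Each one counted as a purine shifts all later assignments, and comparing the two lanes will not uncover the error. One lying beside a protected tract could also be taken for an exposed guanine.

How far the effect extends to other sequences, such as this promoter, is not established. The analysis should therefore allow for the bands and include a check for them.

1. Write out the sequence and mark every substituted position before assigning any guanine. This matters most, because the sequence is what distinguishes the two kinds of band.
2. Prepare the formic acid/piperidine ladder from the modified strand itself.
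3. Fold separate samples in 50 mM KCl and 50 mM LiCl. Add 2 μl of 10% DMS to each 20 μl sample and leave for 2 minutes at room temperature. Quench, precipitate, and heat in 1 M piperidine at 90 °C for 30 minutes.
4. Take the same sequence made with thymine through DMS/piperidine in lithium buffer. Load it next to the modified lithium sample on the denaturing gel, and look for extra bands at substituted positions in the modified strand. Compare patterns rather than exact heights, since the modification can alter mobility. This lane serves only to identify bands.
5. Assign ladder bands to A, G and aminoallyl-dU, and DMS bands to G and aminoallyl-dU. Leave room for a band at each modified site without forcing the total to match.
6. Annotate the aminoallyl-dU bands separately, and compare the modified strand's potassium and lithium lanes at guanines alone.

Report as protected those G-tracts whose guanine bands weaken in potassium.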